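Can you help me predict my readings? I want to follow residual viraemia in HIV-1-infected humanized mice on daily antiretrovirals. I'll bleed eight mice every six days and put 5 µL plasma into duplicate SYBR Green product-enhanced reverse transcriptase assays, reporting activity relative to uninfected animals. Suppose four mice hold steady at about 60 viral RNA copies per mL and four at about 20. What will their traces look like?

Let's follow a virion from the mouse to the well. It carries two RNA copies and some tens of reverse transcriptase molecules, all travelling in one packet. With prompt plasma separation and cold storage, its enzyme should survive until we lyse it. But first it has to land in our pipette tip.

At 60 RNA copies per mL we have about 30 virions per mL, so 5 µL holds 0.15 virions on average. At 20 copies we have 0.05. Poisson sampling then leaves about 86% of wells empty in the higher group and 95% in the lower. Even with duplicates, we capture any virion at all in only about 26% and 10% of bleeds. We would need far more plasma for a typical well to represent the mouse.

Suppose our virion does get in. Its few enzyme molecules now face plasma inhibitors and must make enough cDNA to stand out from the background we see in uninfected animals. They may well fail, so those percentages are the best case. Could the drugs travelling with it matter too? Nucleoside analogues in plasma are not in their active phosphorylated form, and integrase inhibitors target another enzyme. A non-nucleoside inhibitor could lower the signal, but the wells are mostly empty regardless.

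So we should expect all eight traces to hover around the uninfected baseline, at a ratio near one, perhaps with isolated spikes that usually appear in only one duplicate. We won't see two steady levels threefold apart, and we shouldn't read spikes as viral blips or flat stretches as clearance. This assay can serve to detect substantial rebound. For residual viraemia, we need a sensitive RT-qPCR on hundreds of microlitres or more, from pooled or terminal bleeds. Even 500 µL holds only about 15 versus 5 virions, so we should add cell-associated HIV RNA in tissues at the end.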